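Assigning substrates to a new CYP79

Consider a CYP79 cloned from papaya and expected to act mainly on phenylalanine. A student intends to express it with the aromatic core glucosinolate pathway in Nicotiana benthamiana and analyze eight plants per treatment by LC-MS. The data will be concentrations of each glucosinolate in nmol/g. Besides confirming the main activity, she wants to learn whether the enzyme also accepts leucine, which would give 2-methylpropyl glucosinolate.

The natural approach is to subtract the amount found in leaves given no CYP79. This assumes that the background is the same in every treatment, and it is not. Leaves expressing the aromatic pathway make a little 2-methylpropyl glucosinolate, which disappears when CYP79A2 is added. If the papaya enzyme removed that trace and made a similar amount itself, subtraction would turn a real activity into zero.

The experiment therefore needs three treatments: the candidate, no CYP79, and an active CYP79 that does not use leucine. CYP79A2 serves well. Use identical downstream strains and doses throughout, and quantify every product in all three, with detection limits well below the background.

First compare the candidate mean, M, with the no-CYP79 mean, B. A significant excess establishes that adding the enzyme increases the product, since loss of background cannot raise a signal. For a product far above background, as benzyl glucosinolate should be here, or one absent from the control, M − B is adequate.

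For any other product, state an interval from max(0, M − B) to M. The lower limit applies if all the background survives, and the upper if none does. These limits come before sampling error and require that the enzyme not stimulate host production. When M equals B, the enzyme may have made none of the product or all of it.

The accompanying genes also shape the profile. Both core pathways handle aliphatic and aromatic substrates, but yields can differ severalfold, so repeating the set with the aliphatic pathway is one way to seek further products. Keep chain elongation genes in a separate treatment, as a product can become undetectable when they join the mix.

The student's final table should name the pathway and list unsubtracted concentrations beside both controls. If 2-methylpropyl glucosinolate significantly exceeds the no-CYP79 value, she reports an increase. If it only matches, she records leucine as unresolved and tries a microsomal assay for oxime formation with leucine alone.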